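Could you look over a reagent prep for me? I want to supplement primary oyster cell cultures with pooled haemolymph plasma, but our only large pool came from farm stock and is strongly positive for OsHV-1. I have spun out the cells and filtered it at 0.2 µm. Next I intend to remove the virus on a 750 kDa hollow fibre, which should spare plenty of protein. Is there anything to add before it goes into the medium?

Switch to 500 kDa, and approve the plasma only after testing its infectivity. Although the virion looks too large to cross 750 kDa fibres, roughly a twentieth can get through. From a heavily infected pool, that may kill injected oysters as readily as the whole load.

Inject susceptible oysters with permeate, untreated plasma or seawater and compare survival. If the permeate causes excess deaths, refilter or go tighter. The case for 500 kDa rests on limited work with homogenate, so plasma needs this check, and even full survival cannot guarantee zero virus.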